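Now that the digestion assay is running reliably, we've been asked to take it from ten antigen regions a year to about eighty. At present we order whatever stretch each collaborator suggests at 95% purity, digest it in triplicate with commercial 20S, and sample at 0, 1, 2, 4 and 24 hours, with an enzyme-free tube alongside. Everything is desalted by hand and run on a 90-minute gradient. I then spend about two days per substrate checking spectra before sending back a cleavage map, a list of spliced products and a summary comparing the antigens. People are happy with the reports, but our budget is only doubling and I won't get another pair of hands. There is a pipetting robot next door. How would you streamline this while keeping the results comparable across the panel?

I'd tackle spectrum checking first, since it would consume 160 days a year. Automate filtering with predicted spectra and retention times, benchmark against your curated results, and inspect only ambiguous or follow-up candidates.

For comparability, standardise substrate length and flanks, molar concentration and 20S lot, with a reference substrate in every batch. Short substrates tend to inflate the spliced share of unique products, because products retaining a substrate end are more often spliced. Report those separately, and compare antigens on internal products at similar substrate consumption.

Keep the 95% purity and enzyme-free controls, but digested synthesis errors can still mimic splicing. Exclude junctions found in undigested substrate, and confirm key hits with independently synthesised substrate.

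Move digestion and plate desalting to the robot. Collect every time point, but use one replicate to find roughly 50% consumption with short runs, then analyse only that point in triplicate, plus controls, on 45-minute gradients. Freeze the rest.

Before switching, repeat three old substrates to check that the conclusions hold, and get a bulk peptide quote.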